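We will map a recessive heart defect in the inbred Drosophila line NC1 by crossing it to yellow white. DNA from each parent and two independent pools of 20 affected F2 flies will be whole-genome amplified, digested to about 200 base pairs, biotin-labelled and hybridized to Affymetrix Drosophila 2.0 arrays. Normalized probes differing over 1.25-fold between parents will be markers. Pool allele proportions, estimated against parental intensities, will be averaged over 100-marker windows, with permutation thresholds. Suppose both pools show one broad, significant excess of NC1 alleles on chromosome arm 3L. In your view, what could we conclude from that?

It helps to set the possible artefacts against the expected signal. At a fully recessive causal locus, affected F2 flies should approach 100% NC1 alleles, against 50% at unlinked autosomal sites. Each pool contains 40 copies of each autosome, giving a sampling standard deviation of about eight percentage points, so true linkage should stand well clear in both.

Amplification and hybridization could misrepresent allele proportions, and a probe with only a 1.25-fold parental difference is certainly noisy. However, averaging 100 markers suppresses independent errors, and calibration against identically processed parents absorbs most consistent probe bias. A false peak would need errors running towards NC1 across megabases, on just one arm, in both pools. That is unlikely. Nonlinear hybridization could distort the peak's height, but would hardly create its location.

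Unequal survival could also enrich NC1 alleles regardless of heart phenotype, and would recur in both pools. Yet even complete loss of flies homozygous for the yellow white version of 3L would raise the NC1 share only to two-thirds, and ordinary viability differences would do much less. I would genotype unselected siblings if the excess were that modest, but this cannot reasonably explain a peak approaching fixation.

Finally, breadth limits what you can say about position. Males do not recombine, so both pools together represent only 80 informative maternal and paternal chromosomes, of which just 40 could carry new crossovers. A broad peak is expected, and an inversion differing between the lines would widen it further.

You could reasonably conclude that 3L carries a locus, or several linked loci, at which NC1 alleles contribute substantially to the heart defect. This is coarse linkage, probably spanning many megabases, and it neither identifies a gene nor excludes smaller contributions elsewhere. I would narrow it with individually genotyped recombinants and complementation tests against 3L deficiencies.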